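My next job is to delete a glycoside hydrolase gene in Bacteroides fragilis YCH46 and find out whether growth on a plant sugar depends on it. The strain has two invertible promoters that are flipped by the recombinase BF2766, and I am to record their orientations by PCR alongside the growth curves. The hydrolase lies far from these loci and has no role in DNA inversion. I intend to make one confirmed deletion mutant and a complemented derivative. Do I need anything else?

A hasty write-up would call this mutant locked in one promoter state, and that would be wrong. Locking comes from removing the enzyme that does the flipping. In YCH46, deleting BF2766 freezes both promoters and can leave just one ON/OFF combination, so anyone needing all four types independent lineages, then restores the gene on a plasmid and cures it to seek the rest. My target plays no part in inversion, and BF2766 stays intact, so both promoters will keep switching. I will make the ordinary deletion, complement it and run the growth curves.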